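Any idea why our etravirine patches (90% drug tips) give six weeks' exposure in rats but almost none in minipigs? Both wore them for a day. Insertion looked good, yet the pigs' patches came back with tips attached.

Most likely a day was too short for the tips to detach, so the dose came out with the patch. Tips made mostly of poorly soluble drug can need days in living minipig skin, probably because it supplies less water than thin rat skin and doesn't sweat under occlusion.

I'd consider these causes, in order:

- Wear is too short. Compare 24, 48 and 72 hours in live pigs, choosing the shortest tolerated time at which tips are gone, residual drug levels off and plasma drug persists after removal.
- Insertion is too shallow to wet the soluble junction behind the tip. Use a spring applicator on taut, thin skin, or put shorter tips on longer shafts.
- The junction wets but doesn't release. Add a fast-dissolving layer of low molecular weight PVP or sucrose behind the tips.
- Movement lifts the needles early. Secure the patch with foam, adhesive film and a jacket.

If longer wear fails, apply patches to full-thickness excised minipig skin at 32 °C, keeping its surface dry. Check depth by OCT or cryosection, and remove patches at 1, 4 and 24 hours. An exposed junction indicates shallow insertion, and buried tips that pull out indicate poor release. Clean deposition points to movement or slower wetting in the animal, since excised skin can dissolve tips much faster.

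Assay the returned patches too, as a nearly full load would confirm failed delivery. If the fixes fall short, try 70 to 80% drug with more soluble polymer, and confirm deposition in one or two pigs before repeating the study.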